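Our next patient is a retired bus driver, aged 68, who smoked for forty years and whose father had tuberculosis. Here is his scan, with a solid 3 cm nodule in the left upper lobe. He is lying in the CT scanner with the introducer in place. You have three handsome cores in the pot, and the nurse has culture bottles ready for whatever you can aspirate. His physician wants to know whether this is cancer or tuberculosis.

Before that needle comes out, ask for a second formalin pot. Handsome cores can consist entirely of the inflammation around a cancer, and tumor cells squirted into a culture bottle will never reach a microscope.

Check your tip against the first images, since bleeding can make the target look bigger. Put a 10 mL syringe straight onto the introducer and pull. Give microbiology its sterile, unfixed portions for culture and tuberculosis PCR. Then put the rest in that second pot and request a cell block.

You may object that cores are better at finding cancer. They are, but the two specimens miss different tumors. Accept malignancy in either, and you may go from missing about one cancer in ten to about one in twenty, with no further puncture. The evidence is retrospective and narrow, so count how many of your own confirmed cancers appear only in the block.

And if his PCR comes back positive? Treat him, and keep pursuing the nodule while it remains suspicious, because he can have both diseases.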